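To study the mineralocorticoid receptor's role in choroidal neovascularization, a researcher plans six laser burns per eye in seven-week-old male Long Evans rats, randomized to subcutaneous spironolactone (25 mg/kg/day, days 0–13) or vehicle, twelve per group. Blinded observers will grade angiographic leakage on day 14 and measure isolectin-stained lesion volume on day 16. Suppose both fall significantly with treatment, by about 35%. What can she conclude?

Two inferences are involved: that the drug reduced neovascularization, and that it did so through the mineralocorticoid receptor. The vehicle comparison addresses the first directly, while the second depends on pharmacology.

Spironolactone also antagonizes androgen receptors and has some progesterone receptor activity, and partial antiandrogenic action is possible in young males at 25 mg/kg/day. To explain the result alone, however, that partial action would have to remove about a third of both lesion growth and leakage. Laser lesions are driven mainly by local injury, macrophage recruitment and VEGF, and are not a classically androgen-dependent tissue response. Spironolactone is also rapidly converted to metabolites, including canrenone, that retain mineralocorticoid antagonism with weaker antiandrogenic activity. Substantial mineralocorticoid blockade is expected at this dose, and that receptor promotes vascular inflammation. A hormonal contribution is thus possible, but is the less likely main explanation.

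Isolectin labels macrophages and microglia as well as endothelium, so a smaller stained volume could partly reflect fewer inflammatory cells. For this to overturn the reading, the vessels would have to be essentially unaffected. The parallel fall in angiographic leakage, an independent vascular measurement, argues against that. The three days between the last dose and the volume measurement would, if anything, allow regrowth and understate the benefit.

She can conclude that systemic spironolactone, started at injury, reduces laser-induced choroidal neovascularization and leakage by about 35% in male rats. This supports a contribution from the mineralocorticoid receptor, whose blockade is the likeliest mechanism. Establishing that attribution firmly would take a more selective antagonist, such as eplerenone, or receptor deletion, and the present experiment does not identify the cells in which the drug acts.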